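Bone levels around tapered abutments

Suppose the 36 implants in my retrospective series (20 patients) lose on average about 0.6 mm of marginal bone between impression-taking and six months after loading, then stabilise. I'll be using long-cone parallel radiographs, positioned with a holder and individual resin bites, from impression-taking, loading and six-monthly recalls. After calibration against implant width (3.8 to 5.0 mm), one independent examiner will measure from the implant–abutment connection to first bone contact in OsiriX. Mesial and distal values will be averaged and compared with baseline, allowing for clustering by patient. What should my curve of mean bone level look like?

I'll start by setting the 0.6 mm change against the uncertainty in locating first bone contact. That judgement might vary by roughly 0.2 to 0.3 mm per reading, or 0.3 to 0.4 mm for a difference between visits. Even if I count only 20 independent patients, this contributes under about 0.1 mm to the error of the mean change. A consistent habit of reading too deep cancels against baseline. To create or erase the drop, the examiner would need a visit-dependent bias of around half a millimetre, which seems unlikely.

I also wonder about projection and scale. Misreading a 4 mm implant width by 0.1 mm gives a 2.5% error, only about 0.03 to 0.05 mm on a distance of 1 to 2 mm. The holder and individual bites should keep angulation changes small, with no obvious reason for them to run in one direction across patients. Neither effect competes with 0.6 mm.

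So I expect an early fall followed by a plateau. Plotted as change from impression-taking, with loss downwards, the curve starts at zero, probably shows part of the loss by loading, reaches about −0.6 mm six months later, and then stays roughly level, with wobbles of around 0.1 mm. Plotted as raw distance from the connection, it rises by the same amount from its baseline value. Later visits should continue to differ from baseline while differing little from one another.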